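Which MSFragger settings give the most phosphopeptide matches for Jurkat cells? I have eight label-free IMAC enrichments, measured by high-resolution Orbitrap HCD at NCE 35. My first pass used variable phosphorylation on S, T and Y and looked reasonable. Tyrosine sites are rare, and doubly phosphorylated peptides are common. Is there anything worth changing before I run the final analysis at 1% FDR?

Drop phosphate from your variable modifications and search it exclusively in labile mode, using S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899. Add delta mass localization and a −18.01056 fragment remainder.

Your collision energy knocks off most phosphates, so your current search expects peaks that are largely absent. Even doubly phosphorylated peptides need only the summed offset. Resist combining both approaches, which only breaks even around NCE 25. At 35, offsets alone should beat the combination by roughly 15%, though margins vary, so check one file. Then assign sites with PTMProphet's lability mode.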